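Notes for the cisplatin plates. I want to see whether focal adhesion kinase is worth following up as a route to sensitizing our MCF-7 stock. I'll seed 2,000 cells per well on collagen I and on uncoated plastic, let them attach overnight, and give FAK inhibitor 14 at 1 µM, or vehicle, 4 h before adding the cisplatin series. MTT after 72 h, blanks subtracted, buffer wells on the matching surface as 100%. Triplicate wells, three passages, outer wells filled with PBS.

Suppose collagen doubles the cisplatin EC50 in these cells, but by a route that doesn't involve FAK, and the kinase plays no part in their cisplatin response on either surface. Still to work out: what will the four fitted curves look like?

Let's start with the two vehicle curves. Each surface has its own 100%, so differences in attachment or growth largely divide out, and we draw the collagen curve twofold to the right of plastic.

Now we add the inhibitor. Could it kill enough cells by itself to mimic sensitization? It can be toxic at higher concentrations, but at 1 µM we would expect little loss. If it independently removed, say, 10% of the signal, we would multiply the whole curve by 0.9, lowering the top without moving the midpoint. We would see that in the inhibitor wells without cisplatin, and fitting the top freely would keep it out of the EC50.

Could this aromatic tetraamine instead bind platinum and protect the cells? We have only 1 µM against a cisplatin EC50 of roughly 5–20 µM, and binding would have to compete with abundant nucleophiles in the medium, so any shift should be small.

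We should therefore get four falling sigmoids in two nearly overlapping pairs. Plastic with and without inhibitor will share one EC50, and collagen with and without inhibitor will share about twice that value. The collagen shift will persist, giving us no reason to pursue FAK as a sensitizing route.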